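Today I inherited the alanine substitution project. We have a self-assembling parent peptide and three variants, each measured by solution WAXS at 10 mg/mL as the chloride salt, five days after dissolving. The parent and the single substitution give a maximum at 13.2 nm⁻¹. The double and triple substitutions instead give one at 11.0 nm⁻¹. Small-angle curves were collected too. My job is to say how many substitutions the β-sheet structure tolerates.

First I need spacings. From d = 2π/q, these are 4.8 Å and 5.7 Å. I cannot conclude that only one substitution is tolerated, since strands in an oblique lattice can keep their separation without producing the 4.8 Å reflection. Nor should I dismiss sheet stacking because 5.7 Å is under 8–12 Å. Small alanine side chains can let sheets sit close together.

The deciding measurement is amide I infrared in D₂O. I will use trifluoroacetate-free chloride salts at 10 mg/mL, at the same acidity and on day five. A strong, narrow band around 1620 cm⁻¹ would support sheets, even with some disorder around 1650 cm⁻¹.

Next I will seek fibrils by cryo-electron microscopy and fit elliptical cylinders to the small-angle curves. Larger areas, calculated as πab from the semiaxes, would support repacking.

Any variant with both the band and fibrils counts as β-sheet. Without the band, I will consider other conformations. The stacking interpretation rests on analogy with a few peptide families, so it stays provisional unless we obtain diffraction from aligned samples.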